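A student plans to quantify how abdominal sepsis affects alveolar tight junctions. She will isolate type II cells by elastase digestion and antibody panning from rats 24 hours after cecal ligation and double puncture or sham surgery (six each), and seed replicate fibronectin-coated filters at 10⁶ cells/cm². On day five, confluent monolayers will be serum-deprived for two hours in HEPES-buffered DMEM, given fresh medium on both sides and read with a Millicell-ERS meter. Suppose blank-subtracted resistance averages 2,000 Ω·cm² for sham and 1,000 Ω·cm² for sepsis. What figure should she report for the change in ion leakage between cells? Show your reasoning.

Ion leakage is expressed as conductance, the reciprocal of resistance. Sham monolayers conduct 1/2,000 S/cm², or 0.5 mS/cm², and septic monolayers conduct 1.0 mS/cm². A 50% fall in resistance therefore suggests a 100% rise in leakage.

The meter also counts ions passing through cells, so could extra channel activity explain the change? Alveolar monolayers typically transport a few microamperes per square centimetre with a cellular driving force of roughly 100 mV. That puts the cellular route at very roughly 0.05 mS/cm², a small share of the total. It would have to increase about tenfold to supply the extra 0.5 mS/cm², whereas inflammatory injury generally tends to reduce alveolar sodium transport. Subtracting that contribution from both groups gives 0.95/0.45, or about 2.1, barely changing the ratio.

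The simple reading holds. She should report **an approximately twofold increase in ionic conductance (+100%), from 0.5 to 1.0 mS/cm²**, as her estimate of the change in leakage between cells, with uncertainty calculated across the six rats per group.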